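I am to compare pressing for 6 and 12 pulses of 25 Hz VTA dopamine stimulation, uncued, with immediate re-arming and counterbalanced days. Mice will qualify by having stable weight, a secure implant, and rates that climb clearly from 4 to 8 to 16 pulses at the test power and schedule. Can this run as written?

An undemanding task makes me wonder whether the output is already as high as it can go. Channel physiologists see modification rates barely respond to a large cut in reagent, probably because exposure of the site sets the pace. Here, immediate re-arming can bunch 4 to 16 pulses near what is probably top pressing speed, and a 1 s lockout from offset can separate them. Labs differ, so each setup needs checking.

But that masking requires pressing to be flat over the range being compared, and the entry rule is itself the check. Every qualifying mouse will press clearly less when its train is halved, under these very conditions, and both test trains lie within that range. A lockout or ratio requirement would have no ceiling to remove. I'll run the comparison with immediate re-arming, as planned.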